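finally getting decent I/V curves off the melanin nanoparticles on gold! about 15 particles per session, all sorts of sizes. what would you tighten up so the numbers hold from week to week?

Control humidity first. Melanin's conductivity changes by orders of magnitude with hydration, so the weather can swamp everything else. Pick one condition, such as dry nitrogen below 5% RH or an enclosure at 40 ± 2%, equilibrate samples overnight, and log humidity and temperature beside them.

Next comes the contact. Stay with one probe type, calibrate each lever, and use a fixed force, around 5 nN if that gives stable curves. Check a clean gold reference before and after each session, with a series resistor to protect the coating, and replace the tip when the response drifts. Find particles in tapping or force mapping mode to limit wear.

With 15 particles of mixed sizes, your average partly reflects which ones you picked. Record every height with the tip in contact and either stick to a window of about ±20% or plot log conductance against height. Below roughly 20 nm, leakage to the gold can give repeatable curves even on insulators. The limit is far lower on some setups, so if you have particles that small, run silica and gold particles of similar heights under the same conditions. Keep only heights where silica reads at the noise and gold still conducts.

Take three to five sweeps per particle with the same range, rate and pause, because melanin's ionic response depends on timing. Save both directions and extract the slope over a fixed low-bias range.

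Report the median and interquartile range, counting each particle once and noting those below detection. Finally, keep one sample dry and dark, and remeasure five particles on it each session. Three sessions on that sample will show how big a difference you can trust.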